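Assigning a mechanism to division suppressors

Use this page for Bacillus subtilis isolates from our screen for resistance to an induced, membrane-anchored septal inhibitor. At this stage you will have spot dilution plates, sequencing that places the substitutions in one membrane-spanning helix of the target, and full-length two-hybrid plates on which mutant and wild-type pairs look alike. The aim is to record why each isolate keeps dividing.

1. Image fluorescent inhibitor in native-locus mutants and wild type, scoring the fraction of independently marked rings containing it. Recruitment can disappear while full-length two-hybrid colour stays unchanged.
2. Check fusion integrity and abundance, because degradation can mimic failed recruitment.
3. Repeat the two-hybrid test with a stable segment that localizes alone, if one exists, beside full-length inhibitor. The segment can expose weakened binding.
4. Record impaired recruitment if localization is lost, segment binding falls and length without inhibitor is normal. Persistent recruitment or short cells warrant investigating tolerance or activation.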